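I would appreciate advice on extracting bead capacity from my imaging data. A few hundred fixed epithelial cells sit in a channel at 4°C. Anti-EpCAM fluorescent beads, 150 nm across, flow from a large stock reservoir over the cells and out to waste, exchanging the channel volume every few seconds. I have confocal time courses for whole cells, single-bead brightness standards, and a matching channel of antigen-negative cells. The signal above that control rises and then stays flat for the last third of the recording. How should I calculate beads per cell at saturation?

You can fit the time course and use its plateau. A plateau can mislead when cells sit in one portion of beads, because a well-binding minority may be used up before the surface fills. Your suspension passes once and goes to waste, so the cells continually meet unused beads. That supply cannot run down as it might in a tube, and separate rounds of labelling are unnecessary.

1. Outline each cell and sum its fluorescence through the whole stack at each time. Subtract the local background from beads in solution, and confirm that the detector was not saturated.
2. Divide by the mean brightness of a single bead, recorded with the same settings, to obtain beads per cell. Correct for bleaching if the standards fade under the same exposure.
3. Subtract the mean count on antigen-negative cells at the matching time, since nonspecific attachment can grow throughout a run.
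4. Set time zero to the arrival of beads in the channel. Fit b(t) = A(1 − exp(−kt)) to each cell by nonlinear least squares, where A is the final load and k is the apparent rate constant at your bead concentration.
5. Inspect the residuals, and check that A agrees with the average of the late, flat readings. Your long flat stretch should constrain it well.
6. Summarise A across cells with its mean and spread. Estimate uncertainty from independent channels when you have them, because cells in one channel share their preparation and calibration.

Report A as the specific binding capacity of these fixed cells for this bead product. State the bead size, concentration, flow rate, temperature and fixation conditions alongside it. The value applies to the exposed surface, since beads cannot readily reach the membrane pressed against the channel floor.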